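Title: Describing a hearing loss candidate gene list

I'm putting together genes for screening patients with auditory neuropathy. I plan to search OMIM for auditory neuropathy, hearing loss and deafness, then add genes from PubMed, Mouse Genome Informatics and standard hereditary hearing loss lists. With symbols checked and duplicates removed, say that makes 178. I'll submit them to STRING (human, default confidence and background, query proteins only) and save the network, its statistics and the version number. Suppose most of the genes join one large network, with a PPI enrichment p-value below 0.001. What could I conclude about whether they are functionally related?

The first thing to ask is whether any 178 genes would look this connected. Random lists of that size do pick up edges at STRING's default confidence, and can form sizeable clusters, so the picture alone would be weak evidence. However, the PPI enrichment test addresses exactly this. It compares your edge count with the number expected for a random set of the same size and degree distribution. A p-value below 0.001 makes chance a poor explanation, and because you used query proteins only, no added neighbours are inflating the count.

The result also makes biological sense, since hearing genes contribute to shared systems such as stereocilia, ribbon synapses and cochlear ion transport. Report the observed and expected edge counts, p-value, confidence cutoff and version, and call the edges functional associations, as they include literature and co-expression evidence as well as physical binding.

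You can conclude that your genes have significantly more known or predicted associations than expected by chance and are, as a group, at least partly functionally related.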